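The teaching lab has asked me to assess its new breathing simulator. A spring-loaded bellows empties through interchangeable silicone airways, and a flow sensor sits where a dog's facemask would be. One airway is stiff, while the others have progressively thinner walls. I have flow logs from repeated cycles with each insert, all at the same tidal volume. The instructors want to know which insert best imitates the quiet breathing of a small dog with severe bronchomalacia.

My instinct is to choose the most scooped flow-volume curve, but real patients may have no scoop. The pattern I should seek is a fast puff followed by slow seepage for roughly three quarters of expiration. So little air moves late that a volume axis would hide differences in how long the inserts keep seeping.

I will zero the sensor and view five to ten settled cycles per insert against time, with expiration lasting until sustained refilling begins. For each, I will time the stretch from flow dropping under a quarter of its peak to the end, then divide by expiratory time, Te. I will also plot the volume left to expel, V(t), and work out 100 × ∫V(t)dt / (tidal volume × Te). A convincing insert should have a large median low-flow fraction and an area near 20%, against 50% for constant flow.

An empty bellows waiting for its next stroke could fake both numbers, so I must confirm continuing outflow and test for leaks. These targets are rough and unvalidated for silicone, so I will compare my choice with traces from confirmed patients.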